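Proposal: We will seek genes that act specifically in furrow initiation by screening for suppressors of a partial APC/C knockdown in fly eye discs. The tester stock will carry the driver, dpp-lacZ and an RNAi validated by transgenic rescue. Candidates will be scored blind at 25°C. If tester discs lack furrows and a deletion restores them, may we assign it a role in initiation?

Review: Off-target silencing is the customary objection, but the rescue answers it. My concern is that the baseline includes a marker assumed to be passive, when anything carried by living cells may contribute to their behaviour. Utrophin-GFP, used to watch actin in migrating pupal fat cells, itself slows their migration.

Your marker could likewise help create the defect being suppressed, so a supposed initiation gene might merely offset the reporter chromosome.

Even when controls tolerate it, dpp-lacZ can push a partial APC/C knockdown from poor progression to no furrow at all. Before screening, compare control and knockdown siblings with and without it, using Elav and morphology. Define the starting defect in reporter-free discs, where posterior medial photoreceptors indicate successful initiation. Retest each hit without the reporter, and assess its Dpp signalling by phospho-Mad.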